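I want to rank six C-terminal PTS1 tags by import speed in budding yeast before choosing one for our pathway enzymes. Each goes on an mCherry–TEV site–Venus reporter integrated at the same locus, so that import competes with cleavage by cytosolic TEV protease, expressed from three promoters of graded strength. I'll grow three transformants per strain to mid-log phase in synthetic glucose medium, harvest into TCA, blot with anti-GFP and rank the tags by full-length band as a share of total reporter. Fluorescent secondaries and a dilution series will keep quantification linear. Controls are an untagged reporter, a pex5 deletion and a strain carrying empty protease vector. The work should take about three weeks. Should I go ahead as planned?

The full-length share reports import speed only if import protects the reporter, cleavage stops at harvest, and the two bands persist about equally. The first condition is the one none of my controls tests. TEV lacks a targeting signal, but peroxisomes take in folded proteins with partners attached, and even a little enzyme carried in could cut many reporters.

One might expect binding to be too brief for that, and only experimental results, so far limited, indicate that the blot can fail. Tags with very different import can give much the same bands, apparently because cutting continues inside, although protease entry remains an inference. Bright mCherry puncta in a strain whose reporter is nearly all cleaved would be the telltale sign.

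Which measurement would survive later cutting? The position of mCherry would, since it stays on whichever side of the membrane it was released. I'll therefore rank the tags by live imaging of peroxisomal versus cytosolic mCherry at matched protease expression, with Venus marking the organelles. Weighting by volume will give approximate imported fractions, and the blot will only confirm that TEV is active.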